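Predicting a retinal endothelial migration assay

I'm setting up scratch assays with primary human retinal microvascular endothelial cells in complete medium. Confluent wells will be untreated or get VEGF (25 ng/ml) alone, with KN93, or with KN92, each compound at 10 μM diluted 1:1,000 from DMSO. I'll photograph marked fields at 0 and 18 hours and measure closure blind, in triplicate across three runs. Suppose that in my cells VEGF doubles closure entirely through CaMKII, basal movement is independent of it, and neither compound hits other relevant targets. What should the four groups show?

From the cells' side, the first event is the scratch, which sends a calcium wave through the wound edge and exposes free space. They then spread and crawl for 18 hours, supported by the complete medium. That medium may already contain growth factors, but you have specified that added VEGF doubles closure and that basal movement does not need CaMKII, so neither the medium nor the injury signal changes the prediction.

Timing deserves a thought, because VEGF raises calcium within minutes and KN93 blocks activation of CaMKII much better than it inhibits kinase that is already autophosphorylated. If VEGF arrives first, the cells could get a brief burst of activity. That burst would have to drive hours of extra movement to matter, which is unlikely with a cell-permeable inhibitor present throughout. Adding the compounds 30 to 60 minutes before VEGF removes the issue.

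The cells in both compound groups also experience 0.1% DMSO, which the other two groups lack. Endothelial cells generally tolerate that well, and it would need to halve closure to mimic the KN93 effect. Your KN92 wells contain the same amount, so they would expose any such effect.

You should see baseline closure in untreated wells, about twice that with VEGF alone, a return to about baseline with VEGF plus KN93, and the full doubled response with VEGF plus KN92. For example, if untreated cells close 30% of the gap, the four groups should read roughly 30%, 60%, 30% and 60%. KN93 should remove the VEGF increment while leaving the cells moving at their basal rate.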